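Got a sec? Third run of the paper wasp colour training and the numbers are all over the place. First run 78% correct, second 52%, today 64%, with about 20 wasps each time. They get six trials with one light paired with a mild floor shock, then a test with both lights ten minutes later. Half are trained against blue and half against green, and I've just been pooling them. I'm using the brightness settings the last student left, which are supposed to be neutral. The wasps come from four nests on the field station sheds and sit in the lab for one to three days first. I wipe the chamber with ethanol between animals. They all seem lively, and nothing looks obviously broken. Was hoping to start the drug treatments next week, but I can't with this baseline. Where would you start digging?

I'd start by splitting the data by trained colour, but your baseline may be fine. With one choice each from 20 wasps and a true rate of 65%, runs will land anywhere from about 45 to 85%. Your three fit that, and together suggest modest learning. If those percentages are time scores, check them against the spread between individuals.

1. Sampling noise is the likeliest cause. Plot each run with its confidence interval, and judge the assay on the combined data.
2. The lights may not be neutral. If wasps trained against blue score very differently from those trained against green, pooling is hiding a preference. Test 30 to 40 naive wasps with sides swapped, and dim the favoured light if there's a clear skew. Inherited settings are worth checking regardless. Use your own readout and test length, since lights matched on time spent can still be uneven on first choice if one holds animals longer.
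3. Nest or holding time may differ between runs. Tabulate scores by both, though only large effects will show. From now on, spread nests evenly across groups and fix the holding time, say two days with sugar water, testing at the same hour.
4. Shock delivery may vary. Check the grid with a meter, note whether each wasp visibly reacts, and clean off residue. Let the ethanol dry fully, since a damp floor can alter the shock and the vapour can affect behaviour.

This week, do the naive test, then one standardised run of about 40 wasps, with unpaired controls if you can collect enough. Record time on the safe side as well as first choice. If both colour groups shift away from their shocked light, go ahead with the drugs, running vehicle and treated animals together each day, blind.

The bigger obstacle is effect size. Detecting a drop from 65% to chance with single choices takes about 170 wasps per group, against about 40 from an 80% baseline. If you stay near 65%, spend another week trying ten training trials and several test choices per wasp first.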